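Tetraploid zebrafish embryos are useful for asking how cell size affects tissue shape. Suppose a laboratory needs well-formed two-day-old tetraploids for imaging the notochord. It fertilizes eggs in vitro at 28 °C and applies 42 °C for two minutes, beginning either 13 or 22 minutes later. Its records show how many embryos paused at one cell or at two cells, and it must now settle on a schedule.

Neither the number of pauses nor the cleavage affected identifies the healthiest treatment. Heat doubles the genome at several stages, but embryos withstand it poorly while pronuclei converge or mitosis begins. They cope best in the roughly two minutes separating fusion from prophase, which both schedules miss. Start at 18 minutes, and stain unheated embryos to check when fusion ends locally. Because the evidence is limited, heat siblings at two-minute intervals around that stage, alongside the old times. Choose by normal embryos per embryo treated, and confirm 100 chromosomes in spreads.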